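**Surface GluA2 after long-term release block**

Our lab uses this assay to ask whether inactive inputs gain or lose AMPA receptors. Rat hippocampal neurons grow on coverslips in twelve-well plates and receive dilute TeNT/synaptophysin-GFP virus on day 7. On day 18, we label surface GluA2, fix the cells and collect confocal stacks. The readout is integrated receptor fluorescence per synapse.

Most newcomers first pair each green punctum with the nearest dark one. Avoid this, because even completely dark terminals can contain enough toxin to eliminate VAMP2, which pulls the difference toward zero.

1. **Give half the wells reporter-only virus on day 7.** This matters most, as it provides toxin-free controls. Aim for equally sparse labeling.
2. **Score only clearly green contacts in both conditions.** Both samples then come from the neuron types that the virus favors.
3. **Skip cells with green somata or dendrites.** They may express toxin postsynaptically.
4. **Stain spare coverslips for bassoon and uncleaved VAMP2.** Choose green and dark terminals without viewing VAMP2, so that it cannot sway selection. There is no dependable general figure for cleavage in dark terminals, so we need our own.
5. **Test depolarization-evoked FM uptake.** This confirms that release has stopped.
6. **Average by coverslip and block by dissection.** The virus was applied to whole coverslips.
7. **Record spontaneous activity in both conditions.** A network change could also shift GluA2, so this assay alone cannot prove a local effect.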